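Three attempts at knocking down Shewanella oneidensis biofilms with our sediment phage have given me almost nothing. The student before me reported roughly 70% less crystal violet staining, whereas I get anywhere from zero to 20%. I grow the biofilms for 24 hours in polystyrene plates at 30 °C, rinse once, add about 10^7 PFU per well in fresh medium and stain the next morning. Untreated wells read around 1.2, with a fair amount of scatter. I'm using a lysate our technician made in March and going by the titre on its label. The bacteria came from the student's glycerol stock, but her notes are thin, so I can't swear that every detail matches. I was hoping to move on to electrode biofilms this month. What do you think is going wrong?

My best bet is that you're adding much less live phage than the label says. Titre the March lysate on the culture you actually use, spotting tenfold dilutions on an overlay. By tomorrow you'll know about both dose and host susceptibility.

These are the causes I'd consider, in order:

- The lysate has decayed. If it's down tenfold or more, amplify a fresh batch from a plaque, filter it, store it dark at 4 °C and titre it in the week of use.
- You're staining after the biofilm has recovered. Resistant cells can regrow overnight, and the student may have stained earlier. A drop at 4 to 8 hours that vanishes by morning points to this.
- Your conditions differ from hers. Older biofilms are often less susceptible, and many phages need divalent cations. Try a 12-hour biofilm and 2 to 5 mM each of calcium and magnesium, watching for precipitate in phosphate-rich medium.
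- The stain is hiding the killing. Crystal violet binds dead cells and matrix, and Shewanella biofilms detach unevenly during rinsing. Wash gently, avoid edge wells and count viable cells too.
- The host stock is mixed or resistant. If plaques are faint or absent, compare several colonies with the technician's propagation strain, and restart from a sensitive one.

Next, compare 12-hour and 24-hour biofilms given no phage, 10^7 or 10^9 freshly titred PFU per well, with and without added cations. Use six wells per condition and duplicate plates, stopping one at 6 hours and one the next morning. Also stain a spare set when you add phage, because her 70% may have reflected prevented growth rather than removal. For viable counts, wash away free phage before scraping so that killing doesn't continue on the agar.

If liquid cultures lyse but biofilms withstand all of this, add phage at inoculation to see whether that reproduces her result, and ask her for the raw reader files. You can establish phage-free electrode baselines meanwhile, but hold off treating them until the plate effect repeats twice.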